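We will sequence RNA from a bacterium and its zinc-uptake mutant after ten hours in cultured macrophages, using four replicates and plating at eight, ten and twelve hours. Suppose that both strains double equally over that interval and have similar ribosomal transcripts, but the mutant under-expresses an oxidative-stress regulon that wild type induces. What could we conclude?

Comments: A missing induction in an uptake mutant can reflect general shutdown. Because transcript proportions do not measure synthesis, a quiescent cell can look normal except for whatever wild type has switched on. That explanation requires an inactive mutant, however, and yours would be multiplying normally right through the harvest. It must be making RNA and protein.

You could therefore conclude that an active mutant expresses this regulon less, and investigate specific regulation or a different local environment in the usual way.

1. Confirm the decrease for several target transcripts.
2. Complement the transporter and, separately, supply zinc, to see whether expression returns.
3. If the regulon has a repressor, delete it in both backgrounds and measure a target in culture and in macrophages.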